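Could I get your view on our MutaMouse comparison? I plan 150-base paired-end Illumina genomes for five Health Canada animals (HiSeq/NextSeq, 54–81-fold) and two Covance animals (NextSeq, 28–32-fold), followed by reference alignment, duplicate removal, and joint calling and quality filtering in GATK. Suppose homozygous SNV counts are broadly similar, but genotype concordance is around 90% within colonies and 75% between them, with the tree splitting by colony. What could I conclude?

The first thing I notice is that depth tracks colony, so I should ask whether the lower Covance coverage could produce the split. For that to happen, a substantial share of genotypes would have to be missed or miscalled in those two animals. At about 30-fold, though, a homozygous variant is very hard to miss, and a heterozygous site has around 15 reads for each allele. Doubling the depth adds only a little, mostly in difficult regions. Joint calling also evaluates every animal at the same sites, so poor coverage generally appears as a low-confidence or missing genotype that can be filtered.

I would expect depth and instrument differences to move concordance by a few points at the very most, well short of the 15-point gap. Your other results agree. Homozygous SNV counts are similar, so there is no sign of wholesale variant loss, and the Covance pair agree with each other about as well as the deeper genomes do, which would be unlikely if their calls were noisy.

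Biologically, the pattern makes sense. MutaMouse has mixed BALB/c and DBA/2 ancestry, and separately bred colonies can fix different segments while remaining similarly distant from the reference. Two animals give only a rough picture of diversity within Covance, but they are enough to reveal a separation this large.

You could conclude that the sampled colonies have genetically diverged, with animals more alike within than between them, so colony of origin should be reported and accounted for in comparisons.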